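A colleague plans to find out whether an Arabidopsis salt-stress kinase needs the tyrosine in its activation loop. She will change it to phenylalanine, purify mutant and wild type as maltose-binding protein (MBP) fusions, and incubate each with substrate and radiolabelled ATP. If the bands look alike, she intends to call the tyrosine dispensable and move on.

Matching bands would not justify that conclusion. Arabidopsis SnRK2.6 Y182F looks active fused to MBP, yet is nearly dead fused to glutathione S-transferase (GST) and fails to rescue plants. Wild type works either way, so it gives no warning. Whether or not the tag is responsible, her kinase needs checking. She should run equimolar wild type and mutant under both tags in one short time course, with kinase-dead controls, and provisionally treat a loss under either tag as impairment. She should withhold "dispensable" until the mutant rescues plants lacking the kinase.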